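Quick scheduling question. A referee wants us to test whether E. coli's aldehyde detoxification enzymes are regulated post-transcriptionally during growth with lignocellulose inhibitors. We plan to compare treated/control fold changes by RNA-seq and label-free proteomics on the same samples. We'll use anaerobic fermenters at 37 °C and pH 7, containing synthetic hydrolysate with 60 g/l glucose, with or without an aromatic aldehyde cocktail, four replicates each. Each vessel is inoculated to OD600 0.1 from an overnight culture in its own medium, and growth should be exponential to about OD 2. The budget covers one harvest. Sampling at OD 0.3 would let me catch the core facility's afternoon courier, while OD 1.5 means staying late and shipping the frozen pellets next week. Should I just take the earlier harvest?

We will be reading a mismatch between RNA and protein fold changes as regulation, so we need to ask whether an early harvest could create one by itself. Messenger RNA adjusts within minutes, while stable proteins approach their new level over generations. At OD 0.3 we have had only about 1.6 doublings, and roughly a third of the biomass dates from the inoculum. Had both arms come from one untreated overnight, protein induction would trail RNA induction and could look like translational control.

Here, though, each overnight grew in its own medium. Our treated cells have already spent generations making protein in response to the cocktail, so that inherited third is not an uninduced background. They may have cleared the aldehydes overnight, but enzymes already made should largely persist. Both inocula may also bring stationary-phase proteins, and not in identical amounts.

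What do we know about the control's inoculum, which feeds the denominator of every ratio? It has received no cocktail, but it has sat overnight in its own fermentation products, and these can include acetaldehyde. It could therefore arrive already rich in detoxification enzymes. In fresh medium its transcripts would fall within minutes while the enzymes stayed, and we would see induction in RNA with little difference in protein. That is the very pattern the referee would read as post-transcriptional control, and all four replicates would share it.

We cannot tell from the design whether this happens or how strongly, and a single harvest would not let us separate it from regulation afterwards. We can reduce it, though. At OD 1.5 the cultures have doubled almost four times and the inherited share is about 7%, a fifth of what it is at OD 0.3. Growth should still be exponential, and promptly stabilised pellets keep for a week at −80 °C.

So we should stay late, harvest each vessel at OD 1.5 and ship next week. Since a large inherited excess could still show at 7%, we should keep the precultures growing exponentially. We should also assay the harvest supernatant before paying for the analyses, to confirm that the treated cells still had aldehydes to respond to.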